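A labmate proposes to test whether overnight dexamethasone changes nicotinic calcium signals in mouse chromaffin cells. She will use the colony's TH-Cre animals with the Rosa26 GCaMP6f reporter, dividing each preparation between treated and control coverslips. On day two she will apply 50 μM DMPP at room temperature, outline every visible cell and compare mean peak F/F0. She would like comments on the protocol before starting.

Most people would subtract a blank patch of coverslip, divide by baseline and trust that brightness has dropped out. In these cultures it hasn't. TH-Cre labeling is patchy, and barely fluorescent cells respond to DMPP with ratios seven- to eightfold below those of bright cells, while keeping almost the same time to peak and half-width. Unequal numbers of faint cells on the coverslips could mimic or mask a steroid effect.

She should switch to Sox10-Cre (Jax 25807), where essentially every chromaffin cell is labeled and peaks are dependably near fifteen times baseline.

Any TH-Cre recordings should use fixed settings, with cell numbers, amplitudes and kinetics listed by high or low basal fluorescence within each treatment. Low expression is only a candidate cause of the small ratios. If her conclusion rests on faint cells, she should follow DMPP with ionomycin and high calcium, subtract reporter-negative cells, and compare both the maxima and the fractions reached by DMPP.

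I recommend approving the protocol with Sox10-Cre as the driver.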